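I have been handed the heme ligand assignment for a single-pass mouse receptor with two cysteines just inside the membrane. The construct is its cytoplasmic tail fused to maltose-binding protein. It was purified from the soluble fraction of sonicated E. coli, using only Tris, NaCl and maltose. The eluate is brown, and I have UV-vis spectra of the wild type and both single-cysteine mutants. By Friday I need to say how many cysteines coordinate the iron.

Normally I would read the ligands from the Soret bands in one buffer, which can mislead when that buffer contains detergent. A detergent can cost the iron a cysteine ligand while the heme stays bound. For a fragment extracted from membranes, I would therefore start with Triton X-100 and compare a second detergent before counting.

This tail, though, came from the soluble fraction and has only met Tris, salt and maltose. There is no detergent effect to test, so I will use the spectra I have.

A split band near 370 and 450 nm would suggest two thiolates. A lone band at 370–385 nm would suggest one, although free hemin looks similar. In the mutants I will look for changes in band shape, since they may still hold heme.

I will check that heme and protein coelute on gel filtration, then add imidazole to an aliquot of each mutant. Bands near 360 and 421 nm would support a remaining cysteine ligand. I will also book electron paramagnetic resonance for confirmation. Friday's assignment will apply to the isolated tail.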